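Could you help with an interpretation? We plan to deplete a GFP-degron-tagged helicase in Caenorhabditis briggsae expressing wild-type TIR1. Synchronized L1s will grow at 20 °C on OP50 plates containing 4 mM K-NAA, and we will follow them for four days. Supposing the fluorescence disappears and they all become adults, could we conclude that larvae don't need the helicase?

Your conclusion would rest on a single way of triggering depletion, with a marker vouching for its success. Treatments that look equivalent by a marker can still differ in what they do to a whole animal, because the marker reports only what is visible where you look.

Here the trigger is K-NAA and the marker is GFP. If another auxin would stop these larvae, you would be calling a necessary helicase dispensable.

In C. elegans, a target can give arrest on IAA and none on K-NAA, even though K-NAA clears its fluorescence at least as quickly. Nobody knows why, and neither auxin is always stronger. For C. briggsae this is a suspicion, which you can check directly.

Grow the strain separately on 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. Include the TIR1-only parent on all four, since your species may tolerate these doses differently. Reproducible arrest on either auxin, with healthy controls, indicates a requirement. Write "no requirement detected" only if development is normal and depletion is verified on both.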